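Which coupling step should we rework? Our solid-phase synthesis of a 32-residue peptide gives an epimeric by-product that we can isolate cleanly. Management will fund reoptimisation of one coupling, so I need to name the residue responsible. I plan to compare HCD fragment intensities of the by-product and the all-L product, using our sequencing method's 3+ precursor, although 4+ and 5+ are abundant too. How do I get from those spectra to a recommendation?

First establish which precursor can see a D-residue, by making a central epimer of your product and comparing it with all-L. Your sequencing method was not chosen for that. Liraglutide sequences completely at 3+, yet it takes 4+ to reveal its central D sites, as gains in nearby doubly charged y ions. Other peptides need their own check.

Scan collision energy at 3+, 4+ and 5+. With 20 spectra per sample, match b and y ions within 10 ppm, keep charges separate, normalise to the matched total, subtract all-L and run t-tests. Keep a setting where a fragment near the known site differs significantly, provided separate all-L runs agree on it. Then measure the by-product that way.

If y(n) gains, try residues 32 − n and 31 − n first. That offset comes from a few liraglutide sites, so synthesise both candidates and compare. A flat plot clears none of your couplings.

Spend the reoptimisation budget only on a position confirmed by a standard. If no setting works or no marker appears, locate the residue another way first.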